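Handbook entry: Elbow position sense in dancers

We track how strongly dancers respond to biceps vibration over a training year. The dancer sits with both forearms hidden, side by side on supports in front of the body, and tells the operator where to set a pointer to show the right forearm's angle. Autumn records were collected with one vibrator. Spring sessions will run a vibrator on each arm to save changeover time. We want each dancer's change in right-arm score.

A quick comparison would credit training with a drop caused by the second vibrator. With parallel forearms, vibrating the other biceps removes about a fifth of the extension illusion, even with pointer responses.

1. Repeat the autumn arrangement, so that the seasons are comparable.
2. If both vibrators must run, turn the left forearm outward 90° at unchanged elevation, because its influence largely disappears when the arms are unaligned.
3. Compare left vibration on and off in that posture, because these expectations rest on limited evidence from young men.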